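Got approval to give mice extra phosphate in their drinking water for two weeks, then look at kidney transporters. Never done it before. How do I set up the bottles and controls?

I'd start with 75 mM neutral sodium phosphate, if your approval covers that dose. Dissolve 8.5 g of anhydrous dibasic and 1.8 g of anhydrous monobasic sodium phosphate per litre of deionised water, and check that the pH is about 7.4. The mixture avoids an acid load, which itself alters the transporters, and supplies roughly 10 mg of extra phosphorus daily.

Give controls 7.9 g/L sodium chloride to match the sodium, and add a plain water group if you can. Use about eight mice per group, matched for age and sex and spread over at least three cages. Keep everyone on one batch of chow, ideally around 0.6% phosphorus, since richer chow can mask the effect.

Provide one bottle per cage, disconnect automatic watering, and replace solutions every two or three days. Weigh bottles and mice daily at first, starting a few days beforehand, with a bottle on an empty cage to measure drips. If drinking falls or stools loosen, halve the concentration in both salt groups and follow your welfare limits.

Leave the bottles on until the end and collect early in the morning, alternating groups, because transporters respond within hours. Freeze one kidney for NaPi-IIa and NaPi-IIc blots and fix the other. Take urine and plasma too: a higher urinary phosphate to creatinine ratio confirms loading even when plasma phosphate is unchanged.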